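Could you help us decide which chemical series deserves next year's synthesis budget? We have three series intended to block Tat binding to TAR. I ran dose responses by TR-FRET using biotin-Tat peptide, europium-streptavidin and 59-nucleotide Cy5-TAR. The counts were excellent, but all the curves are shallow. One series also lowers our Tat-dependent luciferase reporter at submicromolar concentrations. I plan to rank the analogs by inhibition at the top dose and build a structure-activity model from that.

Hold the ranking until you know that the assay reports binding at the bulge. Tat-TAR signal detected through streptavidin can be largely nonspecific, with biotin on either molecule, and full-length TAR adds signal that survives bulge deletion. Good inhibitors could look feeble, and your model would fit the wrong quantity.

1. Obtain N-terminal FLAG-Tat peptide with a few native residues flanking the motif, europium anti-FLAG and a 5′-Cy5 hairpin of about 31 nucleotides. Expect lower counts that respond better to competition.
2. Compare old and new formats using R = emission at 665 nm / emission at 615 nm. Labeled bulgeless RNA and tagged arginine-substituted peptide should each pull R toward the no-peptide value. Unlabeled wild-type partners should compete, and unlabeled mutants should not. Let these results choose the tag and RNA length, because everything downstream depends on them.
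3. In the passing format, cross-titrate the partners around 50 nM. Then vary antibody around 2.5 nM, since too much reduces signal.
4. Give compounds 30 minutes with the partners, add antibody and read after another 30 minutes.
5. Using uninhibited and competitor wells, aim for Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| above 0.5.
6. Repeat the dose responses for all three series, including apparently inactive analogs, and confirm disruption by gel shift.
7. Run your reporter alongside Tat-independent transcription and viability assays. If the submicromolar series remains far more potent in cells than in the binding assay, suspect another target, such as a transcriptional kinase.

Fund the series whose displacement, gel shift and selective cellular activity agree, and model the validated potencies. The streptavidin warning rests on one binding pair in one buffer, so your existing curves remain usable if your original format passes step 2.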